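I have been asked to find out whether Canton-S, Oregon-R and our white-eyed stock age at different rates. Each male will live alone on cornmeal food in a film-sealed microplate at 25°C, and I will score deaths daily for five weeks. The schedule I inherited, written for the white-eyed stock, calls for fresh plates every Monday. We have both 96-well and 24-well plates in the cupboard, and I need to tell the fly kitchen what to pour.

A week's food is plenty, but sealed wells collect droplets that appear to kill flies. Strains tolerate this unequally, so a schedule that suits our white-eyed stock could make the others seem to age faster. I will move all three to fresh 96-well plates every Monday, Wednesday and Friday, letting the food cool and its surface dry before sealing. The 24-well plates stay put, since extra room doesn't help and may harm old flies. Water isn't proven to be the cause, so I will note wet bodies and whether death rates fall after transfers.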